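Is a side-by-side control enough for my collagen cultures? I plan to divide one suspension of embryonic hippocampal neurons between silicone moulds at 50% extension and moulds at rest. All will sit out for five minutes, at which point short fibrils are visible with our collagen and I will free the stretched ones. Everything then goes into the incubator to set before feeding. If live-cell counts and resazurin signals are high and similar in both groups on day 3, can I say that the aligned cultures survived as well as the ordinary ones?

A quick verdict that your control is flawed because it shares the bench time would be mistaken, and would have you discard a sound comparison.

That objection belongs to long holds. When these neurons spend 30 minutes at room temperature in a mould at 50% extension before release, few survive to day 3, despite looking mostly viable at two hours. Nobody has settled whether the harm comes from relaxing a solid gel or from going so long without medium. A control that sat out equally long could therefore lose its cells too, and agreement between the groups would prove little.

Your groups share just five minutes. Neither has a prolonged wait, and the stretched collagen is freed while partly liquid, so the comparison holds under either explanation. You are also measuring late enough to see delayed death, with both a cell count and a metabolic readout.

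Run it as described. If both groups give high, similar readings across your replicates, report comparable survival at day 3.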